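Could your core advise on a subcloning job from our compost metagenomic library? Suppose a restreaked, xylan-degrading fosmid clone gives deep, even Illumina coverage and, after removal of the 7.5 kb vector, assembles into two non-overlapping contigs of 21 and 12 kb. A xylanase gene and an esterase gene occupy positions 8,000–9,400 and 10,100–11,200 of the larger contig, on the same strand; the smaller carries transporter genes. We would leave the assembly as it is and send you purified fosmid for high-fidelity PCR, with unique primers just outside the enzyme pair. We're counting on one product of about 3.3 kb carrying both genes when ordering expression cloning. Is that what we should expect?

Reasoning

What would a cloning core normally predict? The two genes span positions 8,000 to 11,200, or about 3.2 kb. Primers just outside them give about 3.3 kb. That is an easy target on purified fosmid.

Could the PCR fail because the assembly is misleading? One circular fosmid, minus its vector, ought to leave one continuous insert. You have two pieces, so I want to know what that implies. The assembler may have opened the circle within the insert, so that cutting out the vector left two parts. A repeat or a short, poorly sequenced stretch could also cause a break. Would any of these separate your genes? No. They affect the contig ends. Your target lies 8 kb from one end and nearly 10 kb from the other.

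Might there be two different fosmids in the culture? The clone was restreaked and coverage is even. The contigs also total 33 kb, which suits a single fosmid insert. I think a mixture is unlikely, and unique primers would still find their target in one.

What about a false join in the 700 bp between the genes? That could give a longer product or none. But a collapsed repeat usually shows a jump in depth, and you see none. This is also a contig from one deeply sequenced clone, so there is little related DNA to confuse the assembler. Two polysaccharide-degrading genes on the same strand make natural neighbours too.

Does the order of the two contigs matter, then? It would if the product had to cross from one to the other. Yours stays inside well-supported sequence.

So yes, I would expect one product of about 3.3 kb carrying both genes, and I am quite confident of it. You can leave the assembly as it is and order the cloning as usual.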